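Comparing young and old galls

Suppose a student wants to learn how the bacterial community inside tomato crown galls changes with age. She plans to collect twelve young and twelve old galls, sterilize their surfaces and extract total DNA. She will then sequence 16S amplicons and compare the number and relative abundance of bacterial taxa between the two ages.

The comparison depends on how many reads are bacterial. Plant organelles carry rRNA genes that the same primers amplify. Choosing chloroplast-discriminating V5–V7 primers and selecting the product by size nearly eliminates these reads in poplar and olive, but in tomato galls more than nine reads in ten still come from the host. An unfamiliar tissue therefore needs a sequenced pilot.

For galls, retain V5–V7 and include two blocking oligos in the first PCR, one for each organelle. Each should match the tomato gene exactly, match bacteria poorly and end in a 3′ C3 spacer, which prevents extension. The bacterial fraction rises around twentyfold, although it remains a minority.

Enrichment is not uniform across laboratories, so sequence several extracts of each age with and without the oligos. If blocking introduces bias, the paired profiles will differ consistently at equal bacterial depth.

Finally, divide the roughly 10,000 bacterial reads a gall needs by the lowest bacterial fraction. Should the pairs agree and that fraction be 0.10, the student should block every library and order at least 100,000 reads apiece.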